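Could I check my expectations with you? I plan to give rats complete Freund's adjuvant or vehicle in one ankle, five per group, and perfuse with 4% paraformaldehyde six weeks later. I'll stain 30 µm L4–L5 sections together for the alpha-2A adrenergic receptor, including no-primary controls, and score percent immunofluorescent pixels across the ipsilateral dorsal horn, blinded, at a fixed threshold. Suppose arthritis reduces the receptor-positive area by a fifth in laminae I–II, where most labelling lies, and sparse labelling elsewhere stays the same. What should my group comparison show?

Your region includes a lot of sparsely labelled tissue, so it is worth checking whether the deeper laminae could dilute a superficial change. They enlarge the denominator equally in both groups, which lowers the absolute percentages without itself shrinking the relative difference. What matters is the share of positive pixels lying in laminae I–II. If that is roughly 70–90%, losing a fifth of them removes 14–18% of the total. Serious dilution would require most labelling to lie deeper, contrary to your premise, or substantial background above threshold. Your no-primary controls will help you set the threshold above autofluorescence and secondary antibody background.

For illustration, suppose laminae I–II occupy a quarter of the region and are 36% positive, while the remainder is 3% positive. The whole dorsal horn then scores 11.25%. Reducing the superficial value to 28.8% brings that to 9.45%, a relative fall of 16%.

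You should therefore see a lower receptor-positive percentage in the arthritic group, by roughly 15% of the control value, preserving most of the superficial effect. With five rats per group, that would usually reach significance if the between-rat standard deviation is around 8% of the mean or less, and less reliably if it is larger. Your whole-horn measure is suitable for the comparison, and a separate laminae I–II outline is needed only if you want to show where the loss occurs.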